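Can a switch do harm before anyone flips it? Take yeast that depend on one enfeebled kinase for an essential job. Add a tag for destroying that kinase on command, and they die with no command given. Probably the tag costs activity they cannot spare. Even shortening it doesn't help, so small additions can matter.

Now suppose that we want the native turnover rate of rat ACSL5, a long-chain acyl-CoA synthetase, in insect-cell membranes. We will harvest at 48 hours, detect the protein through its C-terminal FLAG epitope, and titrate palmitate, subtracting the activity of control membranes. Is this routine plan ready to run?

Again we are trusting an addition to be inert, when it could get in the way of a protein's working parts. FLAG takes the place of the destruction tag. But these cells needn't die to warn us. We might simply record a low rate and call it native.

In the related human ACSL6, a short C-terminal tag can cut activity to about a tenth of the N-terminally tagged level, probably by hampering a domain movement. Results differ among labs, so for ACSL5 this is a suspicion to test.

Yeast geneticists rescue their strain with a compensating mutation, but we need the enzyme itself intact. So move the tag to the N-terminus and leave the C-terminus native. Express both designs and untagged ACSL5 separately, quantify them with one ACSL5 antibody, and trust only kinetics that agree with the untagged enzyme's.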